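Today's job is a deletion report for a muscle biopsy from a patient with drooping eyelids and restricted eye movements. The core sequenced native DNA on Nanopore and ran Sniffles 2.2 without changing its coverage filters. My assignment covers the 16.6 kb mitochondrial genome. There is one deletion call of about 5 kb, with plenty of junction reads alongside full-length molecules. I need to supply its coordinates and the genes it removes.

Normally I would inspect the call and annotate it, and the weakness of that routine is that it trusts the caller to have listed everything large. At a long nuclear gene, Sniffles can report one deletion while its coverage filter throws out a bigger one on the other allele. There I would withhold the genotype until I had examined regional depth and relaxed the filter.

But that filter concerns events over 50 kb, and my entire reference molecule is 16.6 kb. No deletion within it can be long enough to face the test. Changing `--long-del-coverage` would have nothing to rescue, so I'll use the existing run.

I'll check that the junction reads map confidently to the mitochondrial reference and agree on the breakpoints, noting any repeat that makes the exact position ambiguous. Then I'll intersect the interval with the gene annotation and list what is wholly or partly lost. Since deleted and full-length molecules coexist, I'll describe the deletion as heteroplasmic and send the report.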